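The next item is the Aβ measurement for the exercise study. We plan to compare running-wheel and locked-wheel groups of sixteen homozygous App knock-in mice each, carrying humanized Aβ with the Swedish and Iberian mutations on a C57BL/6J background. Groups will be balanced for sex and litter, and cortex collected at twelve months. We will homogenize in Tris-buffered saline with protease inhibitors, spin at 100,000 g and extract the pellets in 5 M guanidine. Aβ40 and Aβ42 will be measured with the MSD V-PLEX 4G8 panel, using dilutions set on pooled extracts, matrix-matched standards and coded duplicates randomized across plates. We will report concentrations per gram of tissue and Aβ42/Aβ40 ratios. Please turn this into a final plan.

Our first question is whether the antibodies can see the peptide these mice make. The 4G8 antibody binds around residues 17 to 24 of Aβ, so the Arctic substitution at residue 22 would be a concern, but our line does not carry it. The Swedish mutation lies just before the Aβ sequence and the Iberian just beyond residue 42. Both alter cleavage while leaving Aβ40 and Aβ42 with the normal human sequence, so samples and calibrators should be recognized alike. Although 4G8 also binds mouse Aβ, our homozygotes make none. It can detect N-terminally shortened species too, which makes the readout strictly Aβx-40 and Aβx-42 without undermining the comparison.

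Could we be collecting too early? By twelve months this genotype should have cortical plaques that are still accumulating, leaving room for exercise to move the burden either way. Most Aβ42 should be in the pellet, and 5 M guanidine is appropriate for recovering it. Guanidine can suppress antibody binding, but dilution and matrix-matched standards address that.

The likeliest difficulty is range, because the Iberian mutation pushes Aβ42 far above Aβ40 and one dilution may not suit both. We cannot be sure beforehand, but the pooled extracts will settle that before individual samples are spent. Sex and litter are already balanced, and coded, randomized duplicates keep plate differences from masquerading as an exercise effect.

We will go ahead as written, collecting cortex from sixteen mice per group at twelve months, homogenizing in Tris-buffered saline with inhibitors, spinning at 100,000 g and extracting the pellets in guanidine. Both fractions will go on the 4G8 panel at the dilutions set on the pools, with matched standards and coded, randomized duplicates, and we will report each fraction's concentrations per gram and Aβ42/Aβ40 ratio.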